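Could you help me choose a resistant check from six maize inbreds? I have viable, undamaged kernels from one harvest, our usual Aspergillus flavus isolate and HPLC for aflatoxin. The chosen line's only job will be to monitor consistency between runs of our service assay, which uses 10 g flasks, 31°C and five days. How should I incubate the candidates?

Ranking different genotypes in one environment can favour those it happens to suit. Some fungal enzymes, for instance, drop out of a screen when given the glutathione that speeds their relatives, probably because it competes with the test substrate. In maize, resistance at 31°C can disappear at 35°C, so parents for hot regions need a second, hotter screen.

To mislead you, though, the test must differ from the conditions of use. Your line will only ever work at 31°C, so there is no such gap. Incubate all six at 31°C for five days, at your usual moisture, with three flasks each in two runs, and take the one with consistently low toxin.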